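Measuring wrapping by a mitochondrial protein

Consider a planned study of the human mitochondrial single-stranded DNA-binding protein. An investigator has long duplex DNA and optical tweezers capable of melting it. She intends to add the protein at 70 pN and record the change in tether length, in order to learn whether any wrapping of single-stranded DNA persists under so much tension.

First digest away the strand that is not meant to bear the load. Suspend the duplex by the two ends of one strand, apply 50 pN, and introduce T7 DNA polymerase without dNTPs so that it acts as an exonuclease. When lengthening stops, replace the solution with assay buffer and confirm that the tether has single-strand elasticity. Measure its extension at 70 pN, add near-saturating protein, and measure again. For N nucleotides, the shortening per nucleotide is (x_bare − x_bound)/N.

Force alone is an inadequate preparation because the melted complement remains attached and within reach of the protein. The consequence is known for APOBEC3G at 80 pN in 50 mM NaCl, where about nine-tenths of the shortening of melted duplex is absent on a true single strand. A comparable excess has not been established for the mitochondrial protein, but it cannot be assumed away.

Digestion also opens up lower forces, where wrapping is easier, whereas melted duplex must be kept above roughly 60 pN. The investigator should therefore begin with digested tethers and draw every conclusion about wrapping from them.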